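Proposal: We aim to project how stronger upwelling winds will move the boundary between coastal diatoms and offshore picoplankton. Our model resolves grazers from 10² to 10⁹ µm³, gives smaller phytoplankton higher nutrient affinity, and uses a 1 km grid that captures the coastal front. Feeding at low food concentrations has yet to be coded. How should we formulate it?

Review: Resolution is the customary objection to such projections, but this grid already captures the front.

The open choice governs how much shelter competitors of unequal ability receive. Granting it uniformly probably overprotects those already best at obtaining nutrients. Picoplankton could then occupy even the coast, erasing the boundary that you hope to track while chlorophyll stays credible. Omitting shelter is no solution, since one small type can take over and inflate chlorophyll severalfold.

I recommend a threshold that increases with grazer size. Although experimentally unconfirmed, it can yield coastal diatom dominance where shared forms fail. Start at T = 0.012·V^0.27 mmol C/m³, with V in µm³. Let X be preference-weighted prey biomass minus T, floored at zero. Multiply the ordinary saturating ingestion rate, evaluated at X, by 1 − exp(−ΛX), with Λ = 1 m³/mmol C. Compare this with a coefficient of 0.025 and a shared-threshold control against present-day transects of group biomass, and only then alter the winds.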